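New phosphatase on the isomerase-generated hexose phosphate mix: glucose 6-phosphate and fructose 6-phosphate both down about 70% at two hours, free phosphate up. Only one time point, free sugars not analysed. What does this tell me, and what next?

You have good evidence of phosphatase activity, but you can't yet say which sugar phosphate is the substrate. If even a trace of isomerase is still active, removing either one pulls the other down with it, so a specific enzyme and a promiscuous one would look alike. If the reaction is shown to lack isomerase activity, both are probably hydrolysed, although one point at 70% conversion won't establish a preference.

Next I'd test each pure substrate separately, without isomerase:

- Start at 1 mM in your current buffer, provided it is phosphate free, with about 2 mM magnesium chloride.
- Sample at 0, 2, 5, 10, 20 and 30 minutes at two enzyme dilutions, and take rates below about 10% conversion. Malachite green works well, with samples diluted into range.
- Include no-enzyme blanks and ideally a mock purification or catalytic mutant, to exclude host phosphatases.
- Check whether either substrate turns into the other, since E. coli isomerase can carry over in the phosphatase prep.

If you only have the mix, a 10 kDa filter may leave some isomerase activity, so test the filtrate. Add fresh starting isomer, since an equilibrium mix alone won't change, and watch for conversion over two hours. If it converts, try heat inactivation, check the sugar phosphates survive and retest. Then follow substrates and products over time.

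Any leftover sample is also worth checking for glucose and fructose: mostly one sugar points to specificity, and their sum should match the phosphate released. Once you know what is hydrolysed, vary the concentration of each pure substrate and compare kcat/Km.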